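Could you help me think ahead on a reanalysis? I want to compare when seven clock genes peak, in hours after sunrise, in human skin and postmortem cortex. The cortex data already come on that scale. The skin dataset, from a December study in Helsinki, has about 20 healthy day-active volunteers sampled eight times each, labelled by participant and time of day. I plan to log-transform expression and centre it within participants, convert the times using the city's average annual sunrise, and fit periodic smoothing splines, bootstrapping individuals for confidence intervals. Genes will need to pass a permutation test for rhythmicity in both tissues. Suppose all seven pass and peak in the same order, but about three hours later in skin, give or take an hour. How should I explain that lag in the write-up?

Don't explain it biologically yet, because your time conversion would create a lag of about that size and in that direction. Redo the skin analysis with the actual December sunrise.

In Helsinki, the December sun rises at roughly 09:15. The annual average is roughly 06:15 to 06:45, depending on how summer time is handled. A gene peaking at noon would therefore be placed about 5.5 hours after sunrise, when the true figure is about 2.75. Every skin sample is labelled some 2.5 to 3 hours too late, while the cortex times are unaffected.

None of your checks would reveal this. A uniform shift preserves rhythmicity and peak order, centring changes only expression levels, and every bootstrap sample carries the same error.

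Use the collection dates if you can get them. Otherwise, mid-December sunrise is good enough, as it varies by only about half an hour across the month. I'd expect the lag to shrink to near zero, still give or take an hour. In that case, write that the genes peak in the same order, with no detectable phase difference relative to sunrise, although a difference of about an hour remains possible.

Also state that the skin samples came from a high-latitude winter, when people's clocks follow electric light and daily schedules more than the late dawn. A comparison in local clock time, if the cortex records allow it, would show how much your conclusion depends on the chosen reference.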